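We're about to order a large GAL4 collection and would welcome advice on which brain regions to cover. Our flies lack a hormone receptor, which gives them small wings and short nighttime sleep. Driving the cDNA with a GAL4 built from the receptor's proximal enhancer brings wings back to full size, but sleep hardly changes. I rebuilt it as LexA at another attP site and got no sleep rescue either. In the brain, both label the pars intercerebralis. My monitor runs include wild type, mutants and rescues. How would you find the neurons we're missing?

Hold the order, because you may already have the right neurons. An enhancer fragment from the gene under study can cause a defect of its own, masking rescue of one trait while another recovers. Your LexA rebuild kept that fragment, so it could have kept the problem.

Load your next monitors with receptor-normal flies carrying only the GAL4, only the LexA, or neither. Match their backgrounds and use as many driver copies as the rescues had. Score sleep itself, since good wings say little about it. If both drivers shorten sleep, your existing rescues cannot locate the receptor's action.

Then obtain one sparse pars intercerebralis driver from an unrelated locus. Check that its carriers sleep normally and that it overlaps your candidate cells, using an endogenous receptor reporter. Drive the same cDNA in mutants, and RNAi in normal flies, leaving both old constructs out. Restored sleep in the first cross and short sleep in the second support a role in those cells.

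How common this interference is remains unknown. If your original drivers sleep normally, a screen becomes reasonable, alongside checks of dose, timing and isoform.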